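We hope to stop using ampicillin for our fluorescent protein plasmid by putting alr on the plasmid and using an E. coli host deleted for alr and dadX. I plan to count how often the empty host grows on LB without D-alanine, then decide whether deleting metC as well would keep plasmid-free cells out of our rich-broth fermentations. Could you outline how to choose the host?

Your choice depends on whether the LB ranking survives a change of medium. Some E. coli needing wall precursors give around tenfold more D-alanine-independent colonies on LFL agar. In a strain missing alr and dadX, deleting metC helps markedly on LB, while its benefit on LFL remains an open question.

Make LFL by autoclaving brain-heart infusion (75.2 g/L) with agar (20 g/L), and adding an equal volume of separately autoclaved sucrose (200 g/L) with MgSO4 (10 mM). Wash independent stationary cultures of both empty hosts. Plate them on LB and LFL, with and without 200 µg/mL D-alanine, and follow them at 37°C until counts flatten.

Restreak several selective colonies on matching plates with and without the supplement, and discard those that grow only with it. Divide the confirmed count by the supplemented count from the same agar, accounting for dilution. Note both frequencies and judge each host by its higher one.

Don't abandon the metC deletion over a tie on LFL. Passage both plasmid-bearing hosts in your production broth, and choose the one in which fewer plasmid-free cells persist.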